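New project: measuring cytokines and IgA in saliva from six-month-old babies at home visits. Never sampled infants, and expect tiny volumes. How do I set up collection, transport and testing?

I would use a synthetic swab made for infants, such as the SalivaBio Infant's Swab, with a small-volume multiplex assay for cytokines and a separate secretory IgA ELISA. Avoid cotton, which can distort results. Gentle suction with a soft pipette is a good alternative if swab recovery is poor.

With ethics approval and parental consent in place, collect at a consistent time of day, at least 30 minutes after feeding and ideally 60, because breast milk contains abundant IgA and cytokines. Keep the baby upright and hold the swab throughout, resting it in the cheek for 60 to 90 seconds. Aim for 200 µL, but expect less sometimes. Record the last feed, teething, illness, visible blood and collection time, and weigh the swab in its tube before and after to estimate flow.

Transport samples on ice packs and process within about four hours. Spin at 1,500 g for 15 minutes at 4 °C, then freeze single-use aliquots in low-binding tubes at −80 °C.

Reserve 10 to 25 µL for IgA, which is assayed diluted, and about 50 µL for duplicate cytokine wells, depending on the kit. IL-8 and IL-1β are usually measurable, while many others sit near the detection limit.

Pilot with five to ten babies, and compare pooled saliva collected by suction with and without swab contact at realistic volumes, since small samples suffer the greatest losses. Check IgA and each cytokine separately, because a swab can release one protein well and retain another. If any target recovers poorly, try another infant swab or use suction.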